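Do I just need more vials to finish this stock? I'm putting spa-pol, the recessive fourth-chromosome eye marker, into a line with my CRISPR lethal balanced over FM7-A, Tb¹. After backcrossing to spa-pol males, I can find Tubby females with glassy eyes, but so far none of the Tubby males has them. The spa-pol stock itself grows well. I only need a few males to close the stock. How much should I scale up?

Accepted answer: More vials won't help, because the males you want die. The publicly distributed FM7-A is a translocation between X and 4. The piece you follow by Bar and Tubby, Ts(1), lacks the X tip and rDNA. Those sit on an unmarked fourth called Ts(4), which also supplies a wild-type copy of your marker gene.

A balancer son with two spa-pol fourths has no Ts(4), and therefore lacks essential genes. His sisters survive because their other X has a tip. Your backcross is actually the diagnostic test: an intact balancer gives about half marked balancer sons, whereas this one gives essentially none, alongside marked balancer daughters.

Go back to your original lethal stock, cross virgins to fluorescent FM7c males, and establish a line from the non-Tubby daughters. Then introduce spa-pol and select homozygotes, which also clears out any lingering Ts(4). If you really need Tubby, introduce Dp(1;f)1187, a free duplication that rescues the males by providing the tip. Meanwhile, don't use Mendelian ratios from your present crosses to judge your mutation's viability.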